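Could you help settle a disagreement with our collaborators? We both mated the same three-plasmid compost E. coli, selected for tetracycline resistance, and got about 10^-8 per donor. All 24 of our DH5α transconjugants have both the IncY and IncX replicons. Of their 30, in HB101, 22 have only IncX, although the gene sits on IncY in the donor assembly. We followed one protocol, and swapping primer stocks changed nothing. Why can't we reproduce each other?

You may both be right, and my first suspect is the different recipients. When transfer is this rare, the recipient can determine which products you recover, even between recA mutants such as DH5α and HB101. The mechanism is unknown and it doesn't hold everywhere, so test it with your donor.

The gene probably reaches both recipients by joining IncX. IncY plasmids are generally phage-like and not self-conjugative, and 10^-8 fits a rare rearrangement before transfer. Your colonies could hold IncX-IncY cointegrates, while their 22 hold IncX carrying a transposed tet gene or a resolved cointegrate.

The other good candidate is a jackpot: an early rearrangement in either donor culture or stock can dominate a mating, so your colonies may represent very few events. Also check that the donor assembly hasn't missed a second tet copy.

To settle reproducibility, exchange strains and cross both donor stocks with both recipients, using five separate donor colonies each and splitting every culture between the recipients. Type only two or three transconjugants per mating, and tally the recipients separately. The pattern will follow the recipient, follow the stock, or vary between cultures as jackpots do. If it follows the recipient, report both results and add a third lineage, since neither need reflect the proportions arising in the donor.

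To test the route, transform a few plasmids of each type into one plasmid-free host and mate them onward into both recipients. Tet now linked to IncX should transfer far above 10^-8, and a stable cointegrate should bring both replicons every time. Long-read sequence two transconjugants from each lab and both donor stocks, looking for reads spanning fusion junctions or a new insertion in IncX.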